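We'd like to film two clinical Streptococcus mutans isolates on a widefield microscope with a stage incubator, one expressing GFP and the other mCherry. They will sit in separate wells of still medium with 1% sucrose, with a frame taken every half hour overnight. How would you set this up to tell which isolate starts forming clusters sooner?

Film each beside its unlabeled parent first. In still sucrose medium, one isolate can grow confluently with a GFP construct yet cluster with an mCherry construct, for reasons that remain unresolved. Your movies could therefore be timing an effect of labeling.

Use three independent antibiotic-free cultures, adding labeled wells under selection if you'll use it. Confirm fluorescence and compare at least five brightfield positions per well over time. If a strain consistently departs from its parent, try the other reporter and film again. Time clustering only in strains that track their parents.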